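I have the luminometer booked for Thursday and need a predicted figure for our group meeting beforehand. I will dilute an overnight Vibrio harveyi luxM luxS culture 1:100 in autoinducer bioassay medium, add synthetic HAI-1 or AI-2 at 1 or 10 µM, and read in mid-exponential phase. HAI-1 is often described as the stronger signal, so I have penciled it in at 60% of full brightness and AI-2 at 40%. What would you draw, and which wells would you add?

Draw HAI-1 at roughly 0.1% of AI-2 at both doses, on a logarithmic axis. Receptors lacking their signals continue to phosphorylate the common relay, and even occupied ones are only partly inhibited. HAI-1 by itself can therefore leave too little LuxR for appreciable light.

1. Work out what Thursday's cells will actually encounter. Your strain retains the CAI-1 synthase, but CAI-1 builds up mainly around stationary phase. Rankings based on 14–16 hour readings may describe HAI-1 together with CAI-1. Signal-specific reporters can test fluids sampled along your growth curve.

2. Take your expectation from a strain with the same blend. Here that is the dark luxS cqsA mutant, whose only signal is HAI-1.

3. Leave exoprotease and kinase data out of your estimate. HAI-1 can affect both appreciably while producing hardly any light.

4. Expand the plate to all pairings of 0, 0.1, 0.25, 1, 5, 10 and 25 µM of each signal. AI-2 should flatten beyond about 5 µM. Watch the two lowest nonzero AI-2 doses, where 0.1 µM HAI-1 should give about twice the light and extra HAI-1 should add little.

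5. For each well, subtract the light blank and divide by optical density to get R. Call a mixture more than additive if its R exceeds R(HAI-1) + R(AI-2) − R(vehicle).

6. Make sure your stock is D-HAI-1, because the L-isomer does almost nothing. If it enhances low AI-2, dark wells are no reason to replace it.

7. Read again on Friday morning, and include a triple synthase mutant with and without a CAI-1 source. This tests CAI-1's role, which is plausible but not established.

Other groups' results are mixed, so label the figure provisional until your plate confirms it. Make a fresh prediction for overnight readings, spent medium or receptor mutants, where HAI-1 may induce strongly.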